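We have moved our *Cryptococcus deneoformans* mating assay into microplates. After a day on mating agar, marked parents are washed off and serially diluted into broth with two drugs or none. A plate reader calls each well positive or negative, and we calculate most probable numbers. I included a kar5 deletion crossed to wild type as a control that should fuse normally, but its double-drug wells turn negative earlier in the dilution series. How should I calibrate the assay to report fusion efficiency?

The telling detail is that a well becomes positive only after many cell divisions. Your most probable number counts products that both fused and multiplied, just as a selective agar plate would. In this species, nuclear fusion often follows cell fusion promptly, and a dikaryon holding both markers is not assured of growing. One parent lacking KAR5 can lower recovery three- to fourfold, so your reader may be working perfectly. Adjusting its threshold cannot separate the two events.

Start by adding a direct measurement. Make one parent fluorescent, sample the mating agar at 24 hours, and inspect about 100 pairs connected by conjugation tubes per cross. Calculate F as the mutant fraction with fluorescence in both partners divided by the wild-type fraction.

Next, confirm nuclear timing in your background with a different nuclear color in each parent. Count karyogamy only when one nucleus contains both colors, since a lone nucleus could come from unisexual growth. Look for an excess of unfused nuclei in mutant products.

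Then repeat the microplates with zero, one and two mutant parents side by side. Add mutant series starting with three to four times more cells. That allowance comes from agar assays in few backgrounds, so refine it with a broth pilot.

For each cross, divide the dilution-corrected most probable number with both drugs by that without drugs. Normalize to wild type to get R, and label that output "relative recovery."

Finally, set R beside F. A reduced F means that cell fusion itself is impaired. A normal F with reduced R points to products lost afterward, with R/F approximating relative outgrowth if pairs form at similar rates. Track single products before claiming that they arrest or die, and allow that Kar5 may have roles beyond nuclear fusion.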